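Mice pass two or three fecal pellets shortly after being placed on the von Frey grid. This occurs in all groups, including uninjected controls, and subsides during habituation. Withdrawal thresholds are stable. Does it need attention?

No. Passing two or three pellets is a normal response to handling and a new environment. It happens in your uninjected controls, fades with habituation and comes with stable thresholds, so carry on with your current protocol.

A little routine care is enough:

- Start testing once the mice have settled, usually after 30 to 60 minutes, and keep that interval the same across groups.
- Clear pellets and urine without disturbing the mouse, since a wet or soiled paw can alter withdrawal. A liner under the grid makes cleanup quicker.
- Clean and dry the grid between animals to limit odor cues.

I would only look again if you see diarrhea, defecation that persists through habituation, or a difference emerging in one treatment group.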